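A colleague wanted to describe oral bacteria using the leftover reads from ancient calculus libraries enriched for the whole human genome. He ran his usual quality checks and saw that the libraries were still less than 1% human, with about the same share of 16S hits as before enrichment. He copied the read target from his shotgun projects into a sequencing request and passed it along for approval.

The request should be roughly doubled. His checks count reads that align to a 16S database, but a profile is built from those that go on to receive an OTU assignment. Enrichment can cut success at that second stage by about half while both of his checks look normal. Longer human fragments would offer no reassurance either, and nobody has established why the loss occurs.

He should multiply his expected 16S count by his shotgun assignment rate and then by 0.5. Because that last factor is only thinly supported, he should also sequence a few libraries in both states, analyze them identically, and substitute his own ratio of enriched to shotgun assignment rates. He needs to look at duplication before placing the larger order, or he may pay mostly for repeated molecules.

The project itself is sound, since the reads that remain assignable tend to give much the same phylum composition. He can confirm this by rarefying each pair to the same assigned count. Claims about genera, diversity, or function would require separate checks.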